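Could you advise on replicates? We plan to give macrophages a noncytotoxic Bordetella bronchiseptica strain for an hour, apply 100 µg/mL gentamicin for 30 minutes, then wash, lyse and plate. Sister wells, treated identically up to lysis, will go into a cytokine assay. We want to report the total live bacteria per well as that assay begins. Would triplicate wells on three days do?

Most people would first worry about dying macrophages letting the drug in, but your strain isn't cytotoxic.

What caught my eye was the whole-well lysate, which pools things inside cells with things stuck to them. Methods that merge neighbours tend to exaggerate membership, as when a protein on one membrane pit is assigned to the adjoining pit because their images overlap. In an uptake assay this would matter greatly. Internal B. bronchiseptica can be just 0.01% of input, and clearing the outside in 30 minutes can take about 1 mg/mL, confirmed by titration.

That error requires a claim about location, though, and you are reporting a total. Surface bacteria may well survive your dose, but they will also be in the cytokine wells, so they belong in the number.

Keep your dose and run the triplicates, using a fresh culture each day. Lyse in 0.5% Triton X-100 when cytokine collection starts, average each day's wells, and report the mean and spread of the three daily values as total viable bacteria per well.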